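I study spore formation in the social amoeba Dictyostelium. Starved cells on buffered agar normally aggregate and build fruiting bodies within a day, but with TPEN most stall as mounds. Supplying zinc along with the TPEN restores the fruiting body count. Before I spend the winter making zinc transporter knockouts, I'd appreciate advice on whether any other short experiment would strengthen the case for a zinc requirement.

Check copper before making any knockouts. Your plates are exposed to air, where TPEN can take even firmly bound Cu(I), because oxidation locks the captured metal in as Cu(II). Zinc occupies TPEN and shuts down that route as well, so the restored counts cannot tell you which metal was missing.

Get the permeant Cu(I)-selective chelator PSP-2 and prepare some with equimolar Cu(I). An extracellular chelator such as bathocuproine disulfonate would not answer the same question. Titrate both preparations and TPEN for viability over a full day, since mammalian doses may not transfer to amoebae. Then plate one batch of cells on vehicle, TPEN, PSP-2 and loaded PSP-2. Harvest duplicate plates for metal analysis by inductively coupled plasma mass spectrometry.

Should PSP-2 arrest development while its loaded form does not, pursue copper, without ruling out zinc. Should copper fall under PSP-2 while development proceeds, your knockouts become a sensible way to separate zinc from manganese and iron. Arrest with the loaded form would suggest an off-target effect.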